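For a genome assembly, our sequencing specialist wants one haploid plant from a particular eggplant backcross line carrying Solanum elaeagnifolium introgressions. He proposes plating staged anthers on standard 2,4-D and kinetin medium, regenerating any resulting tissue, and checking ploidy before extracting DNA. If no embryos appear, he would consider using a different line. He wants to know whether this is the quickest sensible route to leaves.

The weak point is relying on a single induction medium. Among backcross lines of this parentage, some yield only callus on it. That callus takes around two months to emerge and another one to two to give shoots. The same lines form embryos in about a month, and seedlings by six weeks, when induced on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite.

He should run that exact formulation beside his own from the outset, sharing 5.5–6 mm anthers from the same buds and noting embryos and callus separately each month. Responsive lines give roughly one acclimatised plant for every four to six anthers, so a few dozen anthers per medium is a reasonable start. Cotyledon-stage embryos go onto the same MS medium without zeatin riboside.

Most plants begin as haploids, though many later double by themselves, so flow cytometry belongs close to sampling. He should keep his chosen line, hold any internal callus as a backup, and sequence the first healthy confirmed haploid that carries the introgressions.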